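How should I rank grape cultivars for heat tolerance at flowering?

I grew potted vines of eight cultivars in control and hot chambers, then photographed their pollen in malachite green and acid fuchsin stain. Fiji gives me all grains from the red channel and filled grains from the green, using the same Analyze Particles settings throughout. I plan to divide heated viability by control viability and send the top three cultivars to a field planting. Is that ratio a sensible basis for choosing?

It can be, provided each green particle is really a grain. Viable pollen of certain cultivars bears little balloons of fuchsin-stained material, probably cytoplasm pushed out during staining. They show in green but not red, so a size limit low enough for aborted grains can add them to the numerator alone.

With f counted balloons per viable grain, you measure true viability × (1 + f). Your ratio cancels this only if f is equal in both chambers, which you cannot assume. Extra photographs will simply repeat the error.

The fix is to give each channel its own minimum area.

1. View the originals for every cultivar in both treatments, looking beside the viable grains.
2. Split the channels and threshold red and green independently. Dilate, fill holes, erode, and run a watershed.
3. Measure objects you have identified by eye as aborted grains, viable grains or balloons.
4. Put the red minimum under the smallest aborted grain. **Put the green minimum just under the smallest real viable grain in any cultivar or treatment.** Aborted grains stay in the total because red supplies it.
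5. Leave the other limits loose. Workable grapevine settings are 60–800 pixels² in red, 100–800 pixels² in green and circularity 0.40–1.00, but derive the areas for your microscope.
6. Count roughly 1,000 grains per sample, at about 30–280 per image. Sum across images and take 100 × green / red.
7. Overlay the detections, confirming that each green one is a whole grain also counted in red. Compare with hand scoring within each cultivar.

The gain from this filter has not been measured separately, so run both green minimums and examine what vanishes. If balloons and viable grains overlap in area, count those samples by hand.

Now calculate your ratios. Test germination in the finalists too, because staining does not establish it.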